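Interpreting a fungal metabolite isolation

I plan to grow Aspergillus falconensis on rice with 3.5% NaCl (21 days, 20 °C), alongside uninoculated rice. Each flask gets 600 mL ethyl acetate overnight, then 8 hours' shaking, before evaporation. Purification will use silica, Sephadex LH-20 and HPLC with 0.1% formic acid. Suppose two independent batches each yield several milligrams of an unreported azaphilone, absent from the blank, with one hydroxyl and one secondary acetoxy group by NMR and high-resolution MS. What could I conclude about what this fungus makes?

The acetoxy group stands out, because the compound spends about a day in ethyl acetate, which can in principle donate an acetyl group to an alcohol. That transfer is very slow for a secondary alcohol without heat, strong acid or base, or an enzyme under favourable conditions. A wet, room-temperature extraction is a poor setting for it, and neither ordinary silica chromatography nor 0.1% formic acid is likely to generate milligrams of acetate. Fungi also routinely acetylate their metabolites using acetyl-CoA, and O-acyl groups are common among azaphilones. Biosynthesis is much the likelier source.

You could therefore reasonably conclude that A. falconensis produces a new acetylated azaphilone on rice with 3.5% NaCl at 20 °C. Its absence from the blank ties it to the fungus, and the two batches show that production is reproducible. Report it as a new natural product with its isolated yield, placing the acetate by the HMBC correlation from the oxymethine proton to the ester carbonyl.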